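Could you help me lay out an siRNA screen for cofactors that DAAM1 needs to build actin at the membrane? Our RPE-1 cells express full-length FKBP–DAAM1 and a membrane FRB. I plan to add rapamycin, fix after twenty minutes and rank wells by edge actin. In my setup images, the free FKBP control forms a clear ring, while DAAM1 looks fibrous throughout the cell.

Fix delivery before screening, or you will mostly rank differences unrelated to recruitment. Your DAAM1 appears to be held on actin, where rapamycin alone barely shifts it.

Pilot a live plate with 1 µM rapamycin and 500 nM latrunculin A together. When actin nodes form and DAAM1 rings the cell, at roughly 15–20 minutes, wash three times into warm medium with 1 µM rapamycin alone. Record regrowth without delay. Then score each knockdown against matching wells pulsed without rapamycin, verifying that DAAM1 arrived before calling any hit.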